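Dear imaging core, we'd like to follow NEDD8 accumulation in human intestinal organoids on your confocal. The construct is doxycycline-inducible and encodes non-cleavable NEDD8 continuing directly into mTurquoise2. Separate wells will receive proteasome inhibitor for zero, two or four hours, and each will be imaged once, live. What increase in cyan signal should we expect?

Photobleaching is the common concern in a time course, but imaging each well once keeps it from building up across your time points.

We are more interested in the immediate contact between your protein and its label. An adjoining domain can suppress a label's fluorescence, probably by upsetting folding or chromophore maturation, so that images register only a fraction of what is present. With NEDD8 next to mTurquoise2, you could get an almost flat curve and blame poor drug penetration while the protein was actually rising.

We can't promise any increase. The equivalent EGFP fusion is nearly dark in mammalian cells, and an eight-residue spacer restores its fluorescence while sparing its rapid degradation. Your fluorophore is a close relative, so we suspect the same loss, but it needs checking. Please make a spaced version before booking. Treat organoids carrying each construct with the E1 inhibitor MLN7243, starting at 10 µM for three hours, and image and blot them beside untreated wells. Include a destabilized cyan reporter of known brightness, and proceed with a construct that roughly matches its signal gain per unit of accumulated protein.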